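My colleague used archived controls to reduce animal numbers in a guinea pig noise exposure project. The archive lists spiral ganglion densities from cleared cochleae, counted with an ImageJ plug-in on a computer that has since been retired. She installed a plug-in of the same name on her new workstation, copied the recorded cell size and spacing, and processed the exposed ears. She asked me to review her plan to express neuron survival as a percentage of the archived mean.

Copying the recorded settings is the normal way to keep an analysis consistent, but it fails when one name covers two programs. That is the case with the counter ITCN. Its UC Santa Barbara version has an adjustable threshold and comes close to hand counts at 0.1. The version on the official ImageJ site reportedly runs at 0.0, with no adjustment, and counts about 60% too many. If only the archive was inflated, undamaged ears would appear to have lost over a third of their neurons.

I advised her to establish the source and threshold of both installations, then process both image sets with the Santa Barbara version at 0.1. If the old images are gone and the archive was counted at 0.0, she can multiply its whole-cochlea mean by 0.63. Values obtained at 0.1 must stay as they are.

The multiplier has little validation, so any surviving images should be counted blind by hand to derive a local manual-to-automated ratio. Her report should state both sources, both thresholds and any conversion.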